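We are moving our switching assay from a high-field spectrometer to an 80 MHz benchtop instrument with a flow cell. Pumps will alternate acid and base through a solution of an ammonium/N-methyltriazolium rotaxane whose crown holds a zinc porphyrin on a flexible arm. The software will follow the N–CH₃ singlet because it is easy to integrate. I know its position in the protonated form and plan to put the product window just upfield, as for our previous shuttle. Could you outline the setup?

In shuttles with a porphyrin flexibly attached to the crown, deprotonation moves the triazolium methyl downfield, by approximately 0.6 ppm. The likely reason is that the dication folds more tightly, holding the porphyrin near the unoccupied triazolium until shuttling displaces it. Changing magnets does not alter this. An upfield window borrowed from a porphyrin-free compound could report no product even at full conversion.

Provisionally center the product window 0.6 ppm downfield of the starting singlet, which is 48 Hz on your instrument. That offset has a narrow experimental basis, so record both end states in your flow solvent and adjust it.

Validate those samples once at high field. Base should change the triazolium C–H by around +1.5 ppm, its neighboring methylene by +0.7 ppm, and the methylenes bordering the ammonium by −1.2 ppm.

Finally, check that reagents and accumulating salts stay clear of both windows. Provided the two singlets are resolved and fully relaxed, calculate the switched fraction as the downfield integral divided by the sum of both.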